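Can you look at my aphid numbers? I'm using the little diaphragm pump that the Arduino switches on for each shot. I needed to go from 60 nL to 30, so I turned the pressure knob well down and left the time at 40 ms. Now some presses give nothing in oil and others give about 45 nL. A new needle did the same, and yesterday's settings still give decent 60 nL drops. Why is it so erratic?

Most likely you've turned the pressure down to where it barely overcomes the surface tension at the needle tip. Near that threshold, some presses fail to push the meniscus out, while others break through and deliver a fair-sized drop. A diaphragm pump makes this worse, because it has to build pressure from rest and gives only a few strokes at most in 40 ms, so where it last stopped matters. Since a new needle did the same and yesterday's settings still work, a clog or failing pump is unlikely.

Turn the pressure up to maximum and shorten the pulse instead. A strong drive should cross the threshold quickly and consistently, allowing smaller repeatable drops. The best setting depends on your pump and needle, so start at 10 ms and adjust in 1–2 ms steps, with ten shots into oil at each, counting any blanks. Ease the pressure back if you see jetting. Half the time probably won't give half the volume, because part of each pulse goes on starting the pump. You're looking for drops about 386 µm across, compared with 486 µm for 60 nL. Aim for no blanks and diameters within about 5%, or about 15% in volume, which is realistic for this kind of pump. Wipe off or dislodge each drop before the next, so that two small shots don't pass as one, and fire at the pace you'll use on the aphids, since leftover pressure can enlarge a quick second shot.

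If shots turn erratic before you reach 30 nL even at full pressure, you've probably reached the pump's start-up limit. Go back to the shortest stable pulse and try a slightly finer needle to slow the flow, recalibrating for each needle, since a finer tip also raises the threshold. If you'll routinely need smaller volumes than the pump can manage, let it charge a small regulated air reservoir and have the Arduino time a three-way solenoid valve, which vents the needle after each shot. Recalibrate from low pressure, as a valve can deliver far more in the same time.

If the aim is just half the dose and the aphids tolerate 60 nL, the easiest fallback is to dilute the solution twofold and keep yesterday's settings. Treat any aphids already injected at the low pressure as having an unknown dose, because some may have received nothing.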